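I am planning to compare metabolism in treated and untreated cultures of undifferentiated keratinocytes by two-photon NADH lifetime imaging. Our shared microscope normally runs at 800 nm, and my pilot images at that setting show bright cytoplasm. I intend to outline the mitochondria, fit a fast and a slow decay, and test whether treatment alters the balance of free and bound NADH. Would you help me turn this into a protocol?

What stands out is the pairing of keratinocytes with 800 nm light. Roughly a fifth of a basal keratinocyte's protein is keratin, and much of your bright cytoplasm may be its fluorescence. It shares NADH's emission band, extends into any mitochondrial outline you draw, and has a lifetime near 1.5 ns that your software will read as bound NADH.

The change that matters most is retuning to 720–750 nm, with collection at about 450–470 nm. Stay out of 780–810 nm, where the interference increases steeply.

Spend your first session confirming that choice. Prepare NADH alone, keratin alone and a mixture, and record lifetimes across 725–810 nm. Then run the same series on your cultures and on a cell type without keratin. Lifetimes that head toward 1.5 ns in your cultures, but not in the comparison cells, point to keratin. Adopt a single wavelength short of that increase.

For the experiment itself, convolve a₁exp(−t/τ₁) + a₂exp(−t/τ₂) with the instrument response and fit it to each decay. However well it fits, more than two species may be present, and you should not expect a third exponential to tell them apart.

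Make your main outcome the distribution of the amplitude-weighted lifetime, τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). It is steadier than its components, though it includes keratin too. Present a₁/a₂ only as an apparent ratio, because keratin lowers it by roughly its own fractional share of the slow amplitude, which nobody knows in cells.

Finally, set aside matched cultures for a keratin immunoblot, since a treatment that alters keratin can look metabolic. If feasible, also image cells silenced for keratin 5 or 14 alongside non-targeting controls. A drop in τm warns of remaining keratin signal. Silencing can itself shift metabolism, pH or viscosity, so it offers no numerical correction. This advice has been examined mostly in solutions and monolayers, which is another reason to keep that first session.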